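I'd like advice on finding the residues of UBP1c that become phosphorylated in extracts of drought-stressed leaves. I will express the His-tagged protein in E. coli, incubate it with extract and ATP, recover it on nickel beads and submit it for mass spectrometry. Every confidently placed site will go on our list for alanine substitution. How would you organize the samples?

Add a sample from the same UBP1c preparation that never sees extract, and carry it through identical incubation, recovery and analysis. Otherwise you could spend months mutating sites that were occupied beforehand. The related AtUBP1b comes out of E. coli phosphorylated on serine, threonine and tyrosine despite having no kinase domain. Whether UBP1c does likewise is unknown.

First blot roughly 5 µg with and without lambda phosphatase, beside a similarly treated known phosphoprotein. Digest for 1 hour at 30 °C, using 2000 units per 10 nmol in 50 µL of buffer with 2 mM MnCl2. If phosphoserine and phosphothreonine signals vanish, remove the enzyme and use that material for both samples. Don't count on this, as AtUBP1b's signal, judged without quantification, only partly goes. Let mass spectrometry resolve any remainder.

Keep the no-extract sample even if the blot is blank, because those antibodies miss sites. Compare each phosphopeptide across replicates, normalized to recovered UBP1c, and mutate only residues that appear or clearly increase above that baseline.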